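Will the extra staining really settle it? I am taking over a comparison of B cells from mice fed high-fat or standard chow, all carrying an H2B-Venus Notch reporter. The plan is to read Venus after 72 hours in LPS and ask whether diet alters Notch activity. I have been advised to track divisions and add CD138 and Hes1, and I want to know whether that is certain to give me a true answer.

No, it won't guarantee a true measure of signaling. It will expose dimness that goes with differentiation, and I need that. In these LPS cultures, the more differentiated cells are more often Venus-low at the same division number. A diet that merely hastened differentiation could therefore look like a diet that suppressed Notch. Matching makes that visible whatever its cause, but it doesn't repair the fluorescence reading.

Hes1 supplies something different. About half of marginal zone B cells from such mice are dim despite high Hes1, so the stain catches target expression that Venus overlooks. Other pathways regulate Hes1 too, which keeps it short of proof of ongoing Notch signaling.

So I'll load the division dye before plating, stain CD138, B220 and viability at 72 hours, and compare diets within each combination of dye peak and CD138 level. I'll fix a parallel aliquot for Hes1 in dim and bright cells. I'll report evidence consistent with altered Notch activity only if the Venus difference survives matching and Hes1 moves the same way.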